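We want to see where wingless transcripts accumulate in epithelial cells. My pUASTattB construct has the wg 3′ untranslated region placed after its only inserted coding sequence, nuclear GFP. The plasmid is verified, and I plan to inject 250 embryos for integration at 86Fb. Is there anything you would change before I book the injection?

Most people would inject a normal batch in pUASTattB, and you should do just that. An insulated backbone is worth specifying when the insert encodes a potent untagged Wnt, which can kill injected animals without Gal4, probably through promoter leak. Even for Wg itself, labs report mixed outcomes. Your insert encodes only GFP, so background transcription cannot produce any Wg ligand. Book the 250 embryos, check their survival against a routine control, and cross the adults to identify founders. Then confirm expression with an epithelial driver before mapping the transcripts.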